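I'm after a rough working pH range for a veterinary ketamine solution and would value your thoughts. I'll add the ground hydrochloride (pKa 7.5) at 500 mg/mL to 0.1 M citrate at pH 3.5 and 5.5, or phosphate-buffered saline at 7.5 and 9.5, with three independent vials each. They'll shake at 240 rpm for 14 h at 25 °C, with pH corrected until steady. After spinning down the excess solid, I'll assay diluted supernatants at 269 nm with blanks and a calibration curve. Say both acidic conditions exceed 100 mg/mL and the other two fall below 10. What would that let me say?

I first want to know what separates the acidic vials from the others besides pH. One difference is citrate versus phosphate-buffered saline, since counterions can affect solubility. But 500 mg/mL of the hydrochloride is about 1.8 M, so the drug supplies far more ions than either buffer. Buffer identity would need to produce a gap of more than tenfold, which is implausible at these concentrations. Ionisation readily does so: with a pKa of 7.5, solubility is about 100 times that of the free base at pH 5.5, unless capped by the salt's solubility, but only twice it at 7.5.

The pH correction makes a larger difference that won't cancel. Reaching 7.5 or 9.5 converts nearly all the drug to solid free base, consuming about one equivalent of alkali. With sodium hydroxide, that leaves up to roughly 1.8 M sodium chloride. My rough estimate is that this could lower solubility two- or threefold. That matters for quoting exact values in ordinary saline, but it is too small to explain the gap or make neutral pH suitable for a concentrated solution.

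I would therefore conclude that solubility is strongly pH dependent, with a rough working range of pH 3.5 to 5.5 for 100 mg/mL at 25 °C, while pH 7.5 and above is unsuitable. The cutoff lies between 5.5 and 7.5, probably near the lower end because solubility initially falls almost tenfold per pH unit. I'd stay at or below 5.5 and state whether concentrations refer to base or hydrochloride.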